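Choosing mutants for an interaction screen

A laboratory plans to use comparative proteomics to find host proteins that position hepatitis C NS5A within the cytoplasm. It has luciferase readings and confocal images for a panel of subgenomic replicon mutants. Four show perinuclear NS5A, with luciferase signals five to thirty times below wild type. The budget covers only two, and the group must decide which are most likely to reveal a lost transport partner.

First establish which patterns exceed what weak replication alone produces. Image each candidate replicon beside preferably two equally impaired mutants from a functionally separate region. At imaging time, match both viral protein and replication, calculated as luciferase over its four-hour value, relative to wild type. Advance candidates whose puncta lie closer to the nucleus while their controls resemble wild type. Plasmid expression is only complementary, because clustering there may disappear in replicons. Experience differs among laboratories, so repeat the comparison locally before committing to the screen.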